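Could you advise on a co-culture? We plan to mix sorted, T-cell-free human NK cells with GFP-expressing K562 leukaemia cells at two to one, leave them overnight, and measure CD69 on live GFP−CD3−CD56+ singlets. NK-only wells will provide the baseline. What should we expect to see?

Most people would worry about tumour cells entering the gate, but your GFP exclusion deals with that.

I paused over using a lineage marker after changing the cells' circumstances, since specificity doesn't always carry over. A gene deletion aimed at Paneth cells in the mouse gut, for example, removes other secretory cells too as the animals age. NK cells kept with activated T cells can collect CD3 and look CD4-dim, so they fall out of conventional gates and need a tracking dye applied beforehand.

That transfer needs a partner with CD3 on its surface. K562 cells have none, and your wells contain no T cells. Use your gate as planned, and expect CD69 to rise above baseline, since K562 cells readily stimulate NK cells.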